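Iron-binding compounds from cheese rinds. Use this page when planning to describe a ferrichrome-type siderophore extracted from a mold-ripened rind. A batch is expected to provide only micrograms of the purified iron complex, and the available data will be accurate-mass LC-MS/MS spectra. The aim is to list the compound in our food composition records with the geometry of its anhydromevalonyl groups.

1. Free the ligand, because iron-bound isomers do not seem to break apart distinctively. Give an aqueous test portion 30 minutes with 8-hydroxyquinoline at 60 °C, extract with chloroform five times, and purify the aqueous layer by C18 HPLC.
2. Collect [M+H]⁺ fragment spectra at 100,000 resolving power, so that hydroxyornithine loss (130.074 Da) is separated from combined acyl and water loss (130.063 Da).
3. Keep the settings unchanged for trans desferrirubin and cis desferrirhodin, to learn whether our instrument tells them apart.
4. Judge the whole spectrum, since either geometry can release acyl groups. Heavy hydroxyornithine loss marks trans, while a sparse run of 112.052 Da losses with little of it suggests cis.
5. Allow for failure, because success is not guaranteed. Recovery is uncertain, and the pattern is known only for the standards and trans epichloënin A on one instrument. Rind compounds, especially other cis or mixed ones, may behave differently.
6. List a provisional geometry when the sample clearly matches one of two distinguishable standards. Otherwise, omit it and accumulate about a milligram for NMR.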